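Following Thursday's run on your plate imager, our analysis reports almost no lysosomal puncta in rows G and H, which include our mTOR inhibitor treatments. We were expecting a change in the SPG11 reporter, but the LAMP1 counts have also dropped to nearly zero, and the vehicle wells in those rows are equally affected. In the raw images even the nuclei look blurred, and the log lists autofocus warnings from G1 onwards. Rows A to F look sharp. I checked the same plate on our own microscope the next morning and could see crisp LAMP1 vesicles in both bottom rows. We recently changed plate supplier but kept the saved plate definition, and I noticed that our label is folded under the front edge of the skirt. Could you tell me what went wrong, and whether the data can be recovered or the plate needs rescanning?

Rows G and H were imaged out of focus and need rescanning. The blurred nuclei, autofocus warnings and affected vehicle wells all point to an acquisition failure, and your check the next morning shows that the samples are fine.

The likeliest cause is the folded label lifting the front of the plate beyond the autofocus search range. The old plate definition may have contributed, since bottom height and thickness vary between suppliers, although on its own it would usually cause more widespread trouble.

1. Remove the label and any adhesive, and relabel on the side, clear of the skirt. Clean the plate bottom and check that it sits flat without rocking.
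2. Load or create the correct definition using the new supplier's dimensions, particularly bottom height, thickness and material. Check the objective's correction collar if it has one.
3. Assuming the plate is fixed, keep it sealed in PBS in the dark at 4°C and rescan within the next few days. Allow 30 minutes for it to reach room temperature so condensation does not disturb the autofocus.
4. Test the four corners and a central well. If G and H still fail, try another plate. Success with that one suggests the original is warped, in which case widen the search range or use image-based focusing on the nuclei. If both fail in the same place, send us the log so we can check the holder and stage.
5. Rescan the whole plate with the original exposure settings, so treatments and controls come from one session. Use fresh fields if possible to avoid differences in bleaching.

Thursday's data for rows A to F should be usable, but check that LAMP1 counts in the vehicle wells do not drift down towards row F. Exclude the original G and H measurements, as deconvolution or lower thresholds will not restore reliable counts. If the cells were live, repeat those treatments with controls, because the original time point has passed.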